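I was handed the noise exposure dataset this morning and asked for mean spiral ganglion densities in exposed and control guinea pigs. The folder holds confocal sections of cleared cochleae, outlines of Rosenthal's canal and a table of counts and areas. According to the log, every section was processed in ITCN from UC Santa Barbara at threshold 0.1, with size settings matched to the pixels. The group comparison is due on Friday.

I would worry about these counts if they had come from the ImageJ website's version, which reportedly has its threshold fixed at 0.0 and finds over half as many neurons again as a human observer. The log shows the Santa Barbara version at 0.1 throughout, so that source of inflation is absent. Applying the 0.63 correction would wrongly shrink my numbers. I will use the counts as recorded, calculate 10,000 × count / area in µm², average within each animal and compare the groups in the ordinary way.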